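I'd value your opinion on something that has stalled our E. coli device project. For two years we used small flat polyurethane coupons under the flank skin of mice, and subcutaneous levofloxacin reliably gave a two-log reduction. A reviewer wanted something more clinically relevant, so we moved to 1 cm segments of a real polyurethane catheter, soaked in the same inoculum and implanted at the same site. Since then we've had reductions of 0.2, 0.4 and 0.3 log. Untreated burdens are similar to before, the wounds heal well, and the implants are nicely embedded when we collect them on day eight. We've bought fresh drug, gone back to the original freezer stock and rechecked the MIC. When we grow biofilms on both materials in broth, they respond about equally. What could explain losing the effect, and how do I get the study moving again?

My best bet is the lumen. Soaking fills the tube with bacteria, nothing flows through it, and tissue and immune cells then plug the ends, leaving a pocket that levofloxacin probably reaches poorly. Recovering those sheltered bacteria pushes treated counts toward the controls. In broth the ends stay open, which would explain why both materials respond equally.

Two other causes are less likely. A thicker capsule could restrict drug access, which earlier treatment should help. Retained inoculum could also establish a mature biofilm sooner, which flushing before implantation should reduce.

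I would sort this out in one experiment:

1. Compare coupons, intact segments and segments split lengthwise before inoculation, each with drug and vehicle, using about five mice per group and your usual regimen.
2. Rinse all implants, flush the lumens, and count a few spares to check starting loads. Place split pieces with the opened lumen facing down against the underlying tissue, and check that none has flipped or overlaps another before closing.
3. At harvest, record orientation and plugging. Plate a lumen flush separately, then split the intact segments before sonicating so that trapped bacteria are released.

If split segments respond like coupons and the intact ones retain luminal survivors, continue with split catheter, which still gives the reviewer a clinical material, though it won't show that the drug clears a closed device. If only coupons respond, examine the capsules histologically and try treating earlier. If coupons also fail, check dosing and plasma exposure.

Should the reviewer insist on intact tubing, try shorter segments with side holes. Keep your existing results too, since poor luminal killing would be a clinically relevant finding.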